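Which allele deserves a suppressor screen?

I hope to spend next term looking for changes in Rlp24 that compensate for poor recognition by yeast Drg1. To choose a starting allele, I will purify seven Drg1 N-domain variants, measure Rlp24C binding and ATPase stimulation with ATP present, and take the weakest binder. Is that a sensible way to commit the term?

Your weakest binder could change with the purification buffer. Drg1 variants can lose binding and stimulation when purified without nucleotide, yet show both when purified with ADP. A five-minute incubation in 1 mM ATP does not close the binding gap.

Make all seven, plus wild type, both nucleotide-free and with 1 mM ADP at every purification step. Rank each set against its own wild type, whose binding signal is lower after ADP purification, and label the rankings by condition. Build your screen on an allele that binds poorly in both sets.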